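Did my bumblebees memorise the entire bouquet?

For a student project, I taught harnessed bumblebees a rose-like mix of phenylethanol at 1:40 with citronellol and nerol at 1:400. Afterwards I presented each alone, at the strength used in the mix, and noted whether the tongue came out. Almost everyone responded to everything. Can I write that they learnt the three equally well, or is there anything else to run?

Test newly trained bees with all three odorants at 1:4000, a tenth of your lowest training concentration. At your current strengths, even slight learning can bring the tongue out, so yes/no scores can mask large differences. With fainter odours, poorly learnt ones should fall behind the mix while well-learnt ones hold up. Make sure another group can learn and distinguish each at 1:4000. The tenfold figure has only modest backing, from honeybees, so try a few animals first: dilute more if nothing drops, and less if everything does.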